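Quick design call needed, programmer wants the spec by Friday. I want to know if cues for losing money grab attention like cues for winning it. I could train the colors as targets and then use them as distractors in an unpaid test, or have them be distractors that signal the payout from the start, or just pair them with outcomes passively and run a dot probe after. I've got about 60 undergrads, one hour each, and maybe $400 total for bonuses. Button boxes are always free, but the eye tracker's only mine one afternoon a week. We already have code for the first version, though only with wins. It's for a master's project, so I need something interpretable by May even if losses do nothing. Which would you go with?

I'd adapt your existing code, using button boxes, and put losses on correct responses. If responding avoids a loss, you're rewarding attention to that color.

Counterbalance three target colors. Correct gain responses win 10 cents 80% of the time and lose 10 otherwise. Reverse that for loss. Neutral trials, errors and timeouts (800 ms) pay zero. People largely keep responding, though less for loss, so equate practice by always presenting the color with the fewest correct responses, breaking ties randomly. Winnings net near zero, so start people at $6, capped at $6.50.

Say only that they can win or lose money, and ask afterward why they did. Loss capture mainly in those mentioning color would suggest they spotted it and withheld responses.

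Preregister gain versus neutral as your positive control, then loss versus neutral and gain versus loss. Sixty people gives 80% power for a within-person effect of about 0.37 SD, and an equivalence test lets you put bounds on a null loss effect. Pilot six people to check timing, timeouts and payouts, trimming from 600 training trials to fit the hour. At test, have people search for a diamond among circles, with a gain, loss, neutral or no trained distractor.

Unpaid test effects are small and fade, so your fallback is distractors that signal payouts throughout, which avoids target practice and extinction. Run 40 practice trials, then 12 blocks of 56 (16 per color, eight without a distractor), with the deadline near each person's 75th percentile from practice. I'd skip the dot probe as too noisy, and the tracker would bottleneck recruitment.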